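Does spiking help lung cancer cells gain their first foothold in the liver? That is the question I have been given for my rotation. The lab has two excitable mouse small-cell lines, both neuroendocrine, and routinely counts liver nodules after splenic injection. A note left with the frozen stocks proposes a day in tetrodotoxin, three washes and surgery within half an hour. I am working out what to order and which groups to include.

The half-hour deadline assumes that the cells will arrive still quiet. But the block is reversible, and a day without activity can make cells more excitable. I could be delivering them just as they rebound. Extra nodules would then tempt me to say that spiking prevents seeding, even if it helps. The essential change is to keep them inhibited as they settle.

**I will check the cultures first.** Each line gets a colony assay with vehicle, constant 1 µM tetrodotoxin, or a 24-hour exposure and washes. I will borrow non-excitable cells as a negative control. A decrease with constant drug and an increase after washing would both fit a helpful role for spikes, even if next-day viability is unchanged. Phospho-CREB samples taken before, during and repeatedly after exposure will test for overshoot, backed by calcium imaging.

**I need a different inhibitor for mice.** Systemic tetrodotoxin is too dangerous, so I will order a construct carrying PSAM4-GlyR and luciferase, plus the ligand uPSEM817. Opening this chloride channel only silences cells with a suitable chloride gradient, so I must verify suppression in both lines and see what happens when ligand is removed.

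**Dosing must cover arrival.** Starting on day three would only test outgrowth. I will give 0.3 mg/kg intraperitoneally from the time of injection, continuing five days a week and reducing the gaps if withdrawal produces excess activity. A day-three group will help separate seeding from later growth. Channel-bearing and channel-free cells each need ligand and vehicle groups.

**I will fix the interpretation now.** Fewer nodules with verified early inhibition than with delayed inhibition, and unaffected specificity controls, would support a role in seeding. The sparse evidence for this regimen concerns outgrowth, so I need a pilot for effect size. Rebound firing itself remains an inference with no known end point, which also rules out trusting a rest period before surgery.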